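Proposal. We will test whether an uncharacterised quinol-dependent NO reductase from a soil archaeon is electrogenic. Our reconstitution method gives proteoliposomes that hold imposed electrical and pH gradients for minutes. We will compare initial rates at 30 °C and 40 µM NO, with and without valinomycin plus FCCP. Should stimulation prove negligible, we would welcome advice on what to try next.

Review. Most readers would blame leaky vesicles, but yours hold their gradients.

I would question the assumption that the additives change only one thing. If a probe acts on two processes that pull the signal in opposite directions, a real contribution can almost disappear. Electrophysiologists meet this when gadolinium, used to isolate an inward sodium leak, probably blocks an outward current as well, leaving a deceptively small difference.

Your ionophores could be releasing the enzyme from its gradient while also slowing catalysis, making it seem electroneutral. Valinomycin directly inhibits one related reductase by roughly 30%. For your enzyme this is only a suspicion, and FCCP needs its own check.

To settle it, assay solubilised enzyme with solvent, each compound and the combination, keeping your donor and doses. Include 10 µM CCCP as a candidate. Any slowing in detergent cannot come from a gradient. Then repeat on fresh vesicles with only a non-inhibitory protonophore. High NO may also suppress uncoupled turnover preferentially, so follow separate traces to exhaustion and compare them at the same low concentration, looking first around 5–10 µM.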